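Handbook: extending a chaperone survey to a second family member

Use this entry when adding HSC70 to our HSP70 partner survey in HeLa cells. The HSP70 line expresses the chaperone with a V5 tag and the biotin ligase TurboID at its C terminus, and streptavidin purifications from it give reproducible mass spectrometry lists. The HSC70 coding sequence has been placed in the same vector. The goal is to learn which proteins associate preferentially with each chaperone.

A hasty verdict that the HSC70 construct needs rebuilding would be wrong and would waste weeks. That worry belongs to ubiquitin-activated interaction traps, where fused wild-type ubiquitin can wipe out HSC70's signal while sparing HSP70's, probably through lysine 48 chains and degradation. Those baits should carry K48R ubiquitin. Ours carry a biotin ligase and no fused ubiquitin, so there is nothing to mutate. Keep the vector and follow the normal procedure.

1. Check both fusions by V5 blot and immunofluorescence. Unequal expression or mislocalization can look like a partner preference.
2. Prepare a ligase-only line with similar expression and localization, and include untransfected cells. These reveal bystander labeling and naturally biotinylated proteins, respectively.
3. Give all lines the same biotin pulse and run a streptavidin blot. A smear beyond the endogenous bands confirms that each ligase is active.
4. Grow independent replicate cultures, wash away free biotin, lyse, and capture on streptavidin with stringent washes. Process baits and controls together so that batch effects do not follow the bait.
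5. Normalize the intensities and treat missing values consistently. Calculate enrichment as mean bait intensity divided by mean ligase-only intensity, test each protein, and hold the false discovery rate at 5%, because thousands of proteins are being tested.
6. Test the two baits directly against each other. Passing a cutoff in one list and narrowly missing it in the other does not establish a difference.
7. Look for familiar co-chaperones, such as HOP, and favor hits that recur in independent experiments. Confirm important ones with a binding assay, since labeling shows only proximity.

If the HSC70 list comes back short, investigate expression, labeling and bead capture as you would for any other ligase fusion.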